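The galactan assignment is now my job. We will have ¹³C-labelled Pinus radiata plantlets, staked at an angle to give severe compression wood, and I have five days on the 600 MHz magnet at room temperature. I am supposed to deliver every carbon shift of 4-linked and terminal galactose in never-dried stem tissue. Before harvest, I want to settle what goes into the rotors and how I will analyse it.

My instinct is INADEQUATE, but in this material it will give me just broad backbone signals around 78.5 and 74.5 ppm and a partly resolved terminal C4 and C5. Keeping the wood wet or switching between direct and cross polarisation (CP) won't cure that. Partial rigidity and disorder are the likely cause, though overlap with cellulose may be much of it. Either way, CP proton-driven spin diffusion (PDSD) with opposite wood subtracted reveals the full set.

So the crucial thing at harvest is to fill two rotors, one from each side of the stem.

I'll give both the same 2D carbon–carbon experiment, spinning at 12 kHz with a 1 ms ramped contact, 30 ms of mixing, a 2 s recycle delay and roughly 7 ms of indirect acquisition. Processing must match as well, so each gets 50 Hz of exponential broadening in the direct dimension and a squared sine bell in the indirect.

Next I'll extract the C4 slices, at 78.5 ppm for linked residues and 69.5 ppm for terminal ones. For each, my difference is the compression slice minus k times the opposite slice. My first k will be whatever matches the cellulose C4 signals at 89 ppm. Then I'll move it up and down, believing only an entire galactose pattern that doesn't wander.

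Along the backbone I'm looking for C1 around 105 ppm, a group containing C2, C3 and C5 at 72–75 ppm, and C6 around 62 ppm. Lines much wider than those in Arabidopsis are normal here.

I mustn't turn the areas into galactan content. CP emphasises rigid material, and the opposite wood both contains some galactan and differs in its other polymers. Sugar analysis can confirm separately that galactan is there.

I'll book the five days for the two PDSD spectra and deliver a table of shifts from their differences.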